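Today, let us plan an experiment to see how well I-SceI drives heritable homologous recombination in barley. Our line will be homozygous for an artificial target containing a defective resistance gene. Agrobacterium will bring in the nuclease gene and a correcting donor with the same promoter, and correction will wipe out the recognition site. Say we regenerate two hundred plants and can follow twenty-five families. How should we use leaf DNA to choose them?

Put the plants whose target amplicon resists I-SceI at the front of the queue. That is where heritable targeting concentrates, and you can expect around twenty among our two hundred.

You will be tempted by a different plant, the one with half its amplicon cut and a perfect junction band. In this system, most or all of those let you down. Some carry recombined donor integrated away from the target, possibly after extrachromosomal recombination or ectopic targeting. You get such false heterozygotes even with no nuclease. Others simply do not transmit the junction. Count them as successes and you greatly flatter your enzyme.

At the bench, begin by mapping your primers against everything you transfer, marker and nuclease cassettes included, to find unwanted binding sites. Next, amplify across the target with primers that see both original and corrected alleles. Digest that product alongside the starting line, which must cut completely, and call each plant roughly 0, 50, 75 or 100% cut. Run the junction separately, with one primer beyond the homology and one unique to the donor.

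Now choose the fully or largely resistant plants that have a junction band. What if the band is too big? That can be donor within donor, or real targeting with a flawed junction, so you have the option of keeping the plant if you can live with the flaw. Fill the remaining places with half-cut plants.

Some resistant plants fail as well, so test inheritance. You can self each and screen a dozen offspring for loss of the original allele. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, which is 97% when n is twelve. Those offspring should yield only donor-derived product across the target. If the junction segregates independently of the target, it is somewhere else.

Finally, inspect both ends, say by DNA blot and long-range PCR, since one good junction can hide a rearranged far side. Credit the nuclease with a precise replacement only when it is inherited and both ends are right.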